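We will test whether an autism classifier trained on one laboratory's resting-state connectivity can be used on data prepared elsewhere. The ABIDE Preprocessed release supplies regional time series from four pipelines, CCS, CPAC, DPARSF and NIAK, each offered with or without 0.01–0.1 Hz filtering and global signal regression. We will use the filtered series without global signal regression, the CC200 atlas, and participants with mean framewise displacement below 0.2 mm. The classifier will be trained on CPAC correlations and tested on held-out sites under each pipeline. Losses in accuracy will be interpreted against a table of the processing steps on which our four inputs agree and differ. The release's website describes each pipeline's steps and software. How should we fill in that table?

Your table will be used to explain accuracy losses, so a wrong entry saying that the pipelines agree is especially costly, because it removes a possible cause from consideration. The website describes what each pipeline was meant to do, while the classifier sees whatever reached the files.

For software, slice timing, registration and nuisance regressors, the documentation is a reasonable source, and regional series could hardly let you reconstruct those steps anyway. The shared atlas is a minor worry provided the regions correspond. A much looser motion cutoff would magnify differences in denoising, and a much stricter one would shrink the sample, but 0.2 mm is sensible when the same participants are used throughout.

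The filtering row is less secure, because one label covers four implementations. If the effective upper cutoff were much lower than 0.1 Hz, a scan of several minutes would hold few independent observations and correlations would become noisy. If it were much higher, or absent, faster noise would enter. At a repetition time of two seconds, the data extend to 0.25 Hz, so more than half the available frequency range is at stake. Regressing unfiltered nuisance signals after filtering can also put removed frequencies back. I do not know that this happened here, but the label cannot exclude it.

The low edge should matter less, since drift removal already suppresses some of the slowest variation. Omitting global signal regression also does not make denoising equivalent, because tissue regressors can remove differing amounts of shared signal, but your nuisance row will record that difference.

I would fill in the table from the website, mark those entries as documented, and make the filtering row a measured one. Before interpreting any losses, compare power spectra of the filtered and unfiltered series for the same participants under all four pipelines, using each site's repetition time. Enter the passband you actually observe, even where it contradicts the label. I am confident this small check is worthwhile, though unsure whether it will reveal a mismatch, and the finished table will identify candidate causes without proving any one responsible.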